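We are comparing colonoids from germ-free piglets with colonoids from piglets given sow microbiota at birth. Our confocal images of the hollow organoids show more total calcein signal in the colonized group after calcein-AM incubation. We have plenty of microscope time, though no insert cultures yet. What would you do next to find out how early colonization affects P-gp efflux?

Repeat the imaging with rhodamine 123, with and without tariquidar, and measure the lumen separately from the epithelium. First stain for P-gp and an apical marker to confirm that the pump faces inward. At matched times, take an optical section through each intact organoid and divide background-subtracted luminal intensity by epithelial intensity. For each piglet, subtract the ratio with tariquidar from the ratio with vehicle, then compare groups.

The new dye matters because it requires no cleavage. Calcein-AM does, and microbes can strongly induce gut carboxylesterases at the same time as P-gp, making a better-pumping organoid brighter. Separating the compartments matters because a total signal counts luminal contents as retained dye. Your existing images thus leave open whether efflux went up or down, and you should report them only as a brightness difference that cannot distinguish hydrolysis from transport.

Support for the esterase explanation is limited and comes from mice, so test expression and lysate hydrolysis in your pig cultures. For quantitative transport, you will eventually need bidirectional measurements on inserts.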